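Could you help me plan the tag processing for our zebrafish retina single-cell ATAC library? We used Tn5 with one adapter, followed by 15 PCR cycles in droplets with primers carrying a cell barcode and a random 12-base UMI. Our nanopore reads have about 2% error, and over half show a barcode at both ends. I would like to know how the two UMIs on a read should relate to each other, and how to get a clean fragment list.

In libraries like yours, most reads with two barcodes carry the same UMI at both ends. The adapters on each strand are complementary, so they probably pair and let an untagged 3′ end extend across the strand's own barcode and UMI. Different UMIs appear when a second primer tags the other end. The independent-priming estimate of 4^(−12) is therefore far too low. Roughly 80% is a better starting expectation, although it comes from mammalian cells on one platform and the mechanism is inferred, so measure your own share.

1. Extract both tags and reverse-complement one. Correct the cell barcodes against each other, and set aside pairs that cannot be reconciled as possible chimeras.

2. Plot the edit distance between each read's UMIs. Look for a tall peak at zero with an error shoulder, and a low, broad peak around 7–8.

3. Shuffle UMIs among reads within each cell, and place a cutoff between the peaks where few shuffled pairs pass. Do not require identity, since true copies agree exactly with probability (1−e)^(2L), where e is the error rate and L the UMI length. For you, that is only 0.98^24, or 62%.

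4. Keep matched, unmatched and single-barcode reads. This matters most, because rejecting matches as artifacts could remove about half your usable data. Let the UMIs correct each other only in matched reads.

5. Deduplicate on cell barcode and insertion coordinates. Repeated priming could put several UMIs on copies of one fragment, so count UMIs within duplicate groups before trusting them as molecule labels.

6. Confirm that matching far exceeds the shuffled background and that the unmatched peak resembles it. Matched reads should have varied UMIs and align once. An insert followed by its reverse complement is a separate product and a real artifact. If matches are scarce, inspect tag orientation and extraction first.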